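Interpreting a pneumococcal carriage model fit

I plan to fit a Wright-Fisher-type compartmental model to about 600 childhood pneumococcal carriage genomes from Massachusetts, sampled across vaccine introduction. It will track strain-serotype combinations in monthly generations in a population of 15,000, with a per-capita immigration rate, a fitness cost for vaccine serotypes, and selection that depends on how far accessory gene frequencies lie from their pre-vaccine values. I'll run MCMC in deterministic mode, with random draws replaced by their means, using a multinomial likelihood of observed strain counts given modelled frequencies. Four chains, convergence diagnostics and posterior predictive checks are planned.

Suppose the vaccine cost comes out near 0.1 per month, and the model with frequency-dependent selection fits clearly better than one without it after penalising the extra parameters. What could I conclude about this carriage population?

Let's start with what differs between model and population. We have 15,000 simulated carriers standing in for a much larger, uncertain number, so could that distort the rates? When we write the expected update, selection and per-capita immigration both act on proportions. Population size multiplies every count and divides out again before the multinomial likelihood sees it. Provided we don't round counts or impose extinction thresholds, the cancellation is exact. Size would matter if we simulated drift.

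Next, our equilibrium gene frequencies come from a finite pre-vaccine sample. Their error doesn't cancel between models, because only one uses them as a target. With roughly 100–200 baseline genomes, though, errors are about three to five percentage points per gene. That blurs the selection strength but is unlikely to manufacture a clear advantage in predicting later samples.

So, with satisfactory checks, we can conclude that vaccine serotypes suffered roughly a 10% disadvantage per monthly generation. Alone, that would halve their odds about every seven months, although immigration and frequency-dependent selection modify the actual decline. We can also conclude that replacement favoured strains restoring pre-vaccine accessory gene frequencies, as negative frequency-dependent selection predicts. That supports the mechanism over the alternative tested, without identifying the responsible genes, and it doesn't depend on choosing 15,000.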